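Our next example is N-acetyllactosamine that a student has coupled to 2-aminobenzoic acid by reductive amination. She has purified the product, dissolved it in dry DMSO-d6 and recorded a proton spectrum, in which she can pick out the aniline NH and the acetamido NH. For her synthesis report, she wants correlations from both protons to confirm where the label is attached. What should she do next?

She should simply record COSY and HMBC spectra on that tube. In water, these two protons exchange with the solvent, and finding conditions that suit both can mean exploring pH values above 9. But look at her solvent. Dry DMSO offers almost no protons to exchange with, and both signals are already visible, so an aqueous pH screen would contribute nothing. She can trace the aniline NH to the methylene group at C1 and the amide NH to H2, then confirm the attachment through correlations to the aromatic carbons.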